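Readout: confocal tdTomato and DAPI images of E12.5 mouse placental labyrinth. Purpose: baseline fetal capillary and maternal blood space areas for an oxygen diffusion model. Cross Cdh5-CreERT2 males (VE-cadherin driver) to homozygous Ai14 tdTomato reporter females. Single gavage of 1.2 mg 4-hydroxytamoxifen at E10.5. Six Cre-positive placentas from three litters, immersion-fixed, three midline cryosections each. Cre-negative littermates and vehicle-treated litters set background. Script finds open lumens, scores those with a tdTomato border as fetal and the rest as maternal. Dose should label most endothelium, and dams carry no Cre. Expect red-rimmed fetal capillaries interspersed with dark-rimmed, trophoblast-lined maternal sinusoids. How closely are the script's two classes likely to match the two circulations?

Let's see, for the classes to match, fetal vessels need red borders and maternal spaces need dark ones. The dams have no Cre, so maternal cells should stay dark, and your controls cover autofluorescence and recombination without drug. Labelling most endothelium will leave some capillaries to be called maternal, though that error should shrink as labelling improves.

But does a Cre-negative mother guarantee dark maternal spaces? Their lining is trophoblast, which comes from the conceptus and carries the same Cre and reporter as the fetal endothelium. So all that keeps it dark is Cdh5 being an "endothelial" driver. And trophoblast in contact with maternal blood can take on endothelial features, including VE-cadherin expression. I can't tell how strongly this transgene is active in the sinusoidal lining at E10.5, but even brief activity would leave a bright, permanent Ai14 label. In a syncytium, a few recombined nuclei could colour a long stretch of border.

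Would your controls catch that? No, because it needs both Cre and drug, just like the signal you want. Nor would six placentas average it away. The barrier is also only a few microns thick in places, so neighbouring capillaries could lend a sinusoid a red edge. Both effects would inflate fetal area at the expense of maternal area, and we can't count on missed capillaries to cancel them.

We do have an independent clue in the DAPI. At E12.5 many fetal red cells are still nucleated, so red-rimmed spaces filled only with small, anucleate cells would be suspicious. That won't identify empty lumens, though.

So I wouldn't assume a close match, and the main risk is substantial overcalling of fetal space. Before feeding the model, co-stain some of these sections for cytokeratin and the endothelial nuclear marker ERG, identify lumens by their lining and blood cells with tdTomato hidden, and measure the script's error by area. If the sinusoids come out red, classify by the stains instead.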